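A PCR band of exactly the predicted length can come from a plant whose target gene was never replaced. Some donor DNA can rebuild the diagnostic junction by itself and settle elsewhere in the genome. Repeating the PCR reproduces the band, whereas following inheritance in the offspring reveals where it lies.

Whenever two arrangements yield one signal, replication makes the signal more precise and leaves its origin undecided.

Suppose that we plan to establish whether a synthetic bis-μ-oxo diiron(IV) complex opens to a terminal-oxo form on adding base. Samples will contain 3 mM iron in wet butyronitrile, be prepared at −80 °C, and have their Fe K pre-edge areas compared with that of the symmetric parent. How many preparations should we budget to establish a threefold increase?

Here the area is the PCR band, and the unintended arrangement is a closed core with unequal bridges. Short, uneven Fe–O bonds generate intensity whether bridging or terminal. Distortion alone can roughly quadruple a calculated area, so perfectly agreeing replicates could endorse an opening that never occurs. That estimate rests on one enzyme model, making it a possibility to test in our complex. Budget material for identification before extra repeats.

1. Calculate symmetric closed, distorted closed and open candidates with our ligand, varying protonation and hydrogen bonding.
2. Measure Fe–Fe by EXAFS. The enzyme guides, which need recalculating, are 2.8–3.0 Å for closed cores and at least 3.2 Å for open ones.
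3. Reserve a Mössbauer sample. One narrow doublet argues against the distorted closed core, while two leave either possible.
4. Claim opening only if distance, iron equivalence and pre-edge agree, and then replicate that preparation.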